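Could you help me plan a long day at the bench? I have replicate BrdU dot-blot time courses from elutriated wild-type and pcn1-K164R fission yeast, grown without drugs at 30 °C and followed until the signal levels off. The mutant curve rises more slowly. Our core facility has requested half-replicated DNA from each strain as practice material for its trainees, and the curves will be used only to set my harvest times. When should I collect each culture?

Read the times directly from the two curves you have.

Extra strains become necessary when someone wants to blame this slowness on lost PCNA modification. K164R appears to impair the clamp itself, since cells without the ubiquitin ligase Rad18 progress almost normally in bulk, and removing Rad18 or the SUMO ligase Pli1 fails to mimic the allele's drop in bound Polε. Ubiquitylation loss shows up more quietly in rad18Δ, as delayed late regions, less loaded PCNA and more gaps.

You are only setting harvest times, however, and the mutant reaches halfway when it does, whatever the cause.

Subtract background and divide each signal by that culture's plateau. Interpolate the time at which each replicate reaches 0.5, then average within each strain. Grow the new cultures under identical conditions and harvest each at its own midpoint, taking one sample on either side as insurance. Label the tubes by genotype and fraction replicated.

Labs do not all see the same behaviour from these mutants, so confirm your harvest by blotting it beside a fully replicated aliquot.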